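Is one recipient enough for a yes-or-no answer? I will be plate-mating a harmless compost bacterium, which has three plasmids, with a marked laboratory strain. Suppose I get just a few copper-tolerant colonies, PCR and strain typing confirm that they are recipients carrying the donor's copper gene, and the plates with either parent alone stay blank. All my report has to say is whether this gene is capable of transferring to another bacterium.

Yes, that would be enough.

The choice of recipient matters when you want to know how a rarely transferred gene leaves a donor with several plasmids. Different strains can then yield different main products, and using just one can hide a route. The known example is a Salmonella donor with IncA/C and IncX1 plasmids, and results aren't consistent between labs. Anyone asking about routes should check their own system by sharing independent donor cultures among several recipients, seeing whether products go with recipient or culture, and describing each tested strain separately.

Your report only asks whether transfer is possible. Confirmed transconjugants settle that, whether the gene arrived on its original plasmid, on a helper or in a fusion. A different product in a second strain, or no transfer at all, could not undo the positive result.

Run the cross with the controls and confirmation you describe. If it comes out as you suppose, name the recipient and conditions, and report that the gene can transfer.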